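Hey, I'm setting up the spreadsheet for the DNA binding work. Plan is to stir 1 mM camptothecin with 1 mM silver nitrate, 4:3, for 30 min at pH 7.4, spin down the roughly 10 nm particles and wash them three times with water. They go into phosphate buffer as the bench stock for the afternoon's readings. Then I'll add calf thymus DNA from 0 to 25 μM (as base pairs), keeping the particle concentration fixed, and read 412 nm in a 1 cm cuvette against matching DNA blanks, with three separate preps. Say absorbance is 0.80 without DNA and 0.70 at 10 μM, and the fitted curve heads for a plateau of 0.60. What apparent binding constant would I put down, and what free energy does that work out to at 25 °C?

The 412 nm band is the silver plasmon, which responds to changes at the particle surface. With particle concentration fixed and DNA blanked out, you treat the fraction of the total absorbance change as the fraction of saturation. For a simple binding curve, (A₀ − A)/(A₀ − A∞) = K[DNA]/(1 + K[DNA]).

Aggregation of an ageing stock can also lower that band, but it would need to remove a sizeable part of your 25% fall within the session. That is unlikely for freshly made, capped particles used over one afternoon, and three separate preps will expose erratic behaviour, so I'd use the readings as they stand.

At 10 μM, the fraction is (0.80 − 0.70)/(0.80 − 0.60) = 0.50. You are at half saturation, so the apparent dissociation constant is 10 μM, taking added DNA as approximately free DNA. Its reciprocal gives an apparent binding constant of 1.0 × 10⁵ M⁻¹, expressed per mole of base pairs.

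With a 1 M standard state, ΔG° = −RT ln K = −8.314 × 298.15 × 11.51 J/mol. Fit each prep separately to get the spread, and for these numbers enter K(app) = 1.0 × 10⁵ M⁻¹ and ΔG°(app) ≈ −28.5 kJ/mol, or −6.8 kcal/mol.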